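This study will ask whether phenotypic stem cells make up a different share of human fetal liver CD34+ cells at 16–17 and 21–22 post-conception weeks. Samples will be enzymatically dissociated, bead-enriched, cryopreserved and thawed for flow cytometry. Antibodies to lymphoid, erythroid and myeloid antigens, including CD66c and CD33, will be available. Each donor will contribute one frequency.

Most analysts would begin by pooling all lineage antibodies and retaining the negative events. Here that would eliminate much of the population under study, because second-trimester liver CD34+ cells broadly express CD66c and CD33. Stem cells might be eliminated too. Neither antibody will therefore enter our dump channel or any depletion reagent, whether homemade or commercial.

**Staining.** After Fc blocking, an aliquot will receive a viability dye and antibodies to CD34, CD38, CD45RA, CD90 and CD49f, with CD201 and GPI-80 where possible. Titrated CD66c and CD33 will occupy individual channels. Clones will stay fixed, since they may influence positivity.

**Thresholds.** Fetal fluorescence-minus-one controls will define positivity, even when that makes the dominant peak positive. Adult blood mononuclear cells will serve only as a reference for mature subsets, bearing in mind that they largely lack CD66c-positive granulocytes.

**Primary outcome.** We will count live CD34+CD38−CD45RA− singlets co-expressing CD90 and CD49f, as a fraction of live CD34+ singlets. For each donor we will plot CD66c against CD33 within this gate, giving percentages and, for continuous staining, intensities. We will infer neither commitment nor engraftment, which require sorting and functional assays.

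**Potential loss.** We will calculate the proportion of gated cells that CD66c, CD33 and their combination would exclude. The combined value will come from direct event counts, allowing for correlation.

**Cell input.** Input will equal the target event count divided by the product of gate frequency among CD34+ cells, viability, CD34 purity and recovery. We will use the rarest gate to be reported, which may be the double-negative quadrant.

**Amendments.** Any later exclusion with either marker will require negligible stem cell gate loss, confirmation in another donor and satisfactory recovery after a small trial depletion. The age comparison itself will include all phenotypic stem cells, whatever their CD66c or CD33 staining.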